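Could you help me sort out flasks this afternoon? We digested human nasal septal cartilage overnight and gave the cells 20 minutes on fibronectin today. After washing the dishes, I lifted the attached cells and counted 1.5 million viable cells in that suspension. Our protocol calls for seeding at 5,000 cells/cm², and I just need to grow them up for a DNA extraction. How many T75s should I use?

Most people would divide the cell count by the seeding density, and that is exactly right here. Your 1,500,000 cells at 5,000 cells/cm² need 300 cm², which is four T75 flasks.

Flask planning goes wrong with septal tissue when someone forecasts the attached number from the starting digest using articular rates or progenitor frequency. Around half of fresh septal cells can bind fibronectin, so those forecasts may be roughly five or fifty times too low. You counted the recovered cells after selection, which means your number contains no assumed attachment rate and needs no correction.

Go ahead and mix the suspension gently, then split it into four equal portions of 375,000 cells. Bring each flask to your normal medium volume, rock it to spread the cells, and incubate as usual. Look at them tomorrow to confirm that they have settled evenly.

Laboratories have had mixed results with attachment, so check your own rate by dividing today's count by the viable input. That will help when you order for the next donor.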